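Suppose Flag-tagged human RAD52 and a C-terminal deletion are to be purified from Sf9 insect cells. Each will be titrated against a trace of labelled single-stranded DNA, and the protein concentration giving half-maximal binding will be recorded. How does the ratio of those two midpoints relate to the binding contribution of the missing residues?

Flag-tagged RAD52 from Sf9 cells can give two cation-exchange peaks, so each stock may mix open and closed rings, which SDS-PAGE cannot tell apart.

Let P be total subunit concentration and f the fraction in open rings. Nominal ring concentrations are O = fP/10 and C = (1 − f)P/11. Assuming simple, independent binding without interconversion, bound DNA divided by free DNA equals O/Ko + C/Kc, where Ko and Kc are dissociation constants. Setting this to one gives the midpoint:

P½ = 1 / [f/(10Ko) + (1 − f)/(11Kc)].

If Kc is ten times Ko, lowering f from a hypothetical 0.6 to 0.2 more than doubles the midpoint without changing either constant.

An affinity gap of about that size, and enrichment of closed rings by deletions, apply to one lab's untagged bacterial protein. Results differ across labs, so treat these as reasons to check your insect-cell material.

To eliminate f, separate each protein's peaks by high-resolution cation exchange, identify them by electron microscopy class averages, then gel-filter and titrate each pool. With f = 1, the midpoint ratio equals the ratio of Ko values. Judge the missing residues from that open-to-open comparison.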